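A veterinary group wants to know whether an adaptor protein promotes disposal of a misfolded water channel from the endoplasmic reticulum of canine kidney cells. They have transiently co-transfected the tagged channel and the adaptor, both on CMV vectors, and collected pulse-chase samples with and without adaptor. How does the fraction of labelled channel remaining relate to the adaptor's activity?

Suppose endogenous machinery removes adaptor-bound channel at rate VS/(K + S), where S is channel abundance, V is maximum capacity and K is the half-saturating abundance. At steady S, the labelled fraction remaining after time t is exp[−Vt/(K + S)].

In this simplified model, CMV expression can make S so large that the fraction approaches one despite binding. Extra adaptor cannot raise V.

Therefore, reduce S. Use a weaker promoter, such as SFFV U3, verifying its strength in these cells. Establish the lowest reliably quantifiable channel level, and only then tune the adaptor.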